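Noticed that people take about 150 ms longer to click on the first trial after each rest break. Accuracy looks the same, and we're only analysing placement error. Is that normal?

Yes, that's normal. After a break, people need a moment to settle their hand on the mouse, find the cursor and get back into the rhythm of the task. It's often called a restart cost, and 150 ms is an unremarkable size for it.

Since you're analysing placement error and that looks the same, I'd keep those trials and carry on. The extra time adds slightly to how long people hold the location in memory, but any effect on error should be tiny, and it only touches one trial per block.

If you want an answer ready for reviewers, rerun your main analysis once without the first trial of each block and report whether the conclusions change. That's more useful than testing those trials against the rest, because there are so few of them. Also check any exclusion rule based on response time, since a tight cutoff could remove them disproportionately without you noticing.

There's no need to alter a study that's already running. In the next one, if response times matter or blocks are very short, add a three-second countdown and one unanalysed warm-up trial after each break. Randomising trial order for each participant will also keep the same target or condition from always coming first.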